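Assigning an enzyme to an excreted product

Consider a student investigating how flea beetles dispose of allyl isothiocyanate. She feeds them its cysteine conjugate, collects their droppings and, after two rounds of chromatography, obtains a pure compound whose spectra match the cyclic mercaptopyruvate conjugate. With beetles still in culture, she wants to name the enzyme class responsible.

Analyze fresh, unpurified extract by LC-MS first, searching 0.984 Da below the isolated compound. A 4-amino analogue at that mass can convert spontaneously to the mercaptopyruvate conjugate during chromatography, so the isolate cannot establish transamination. Next, feed conjugate prepared from [¹³C₃,¹⁵N]cysteine. If the analogue gains four daltons, it retains the cysteine nitrogen, favoring enzymes that oxidize the amino group. Favor aminotransferases if fresh samples and short tissue incubations lack the analogue and turnover requires a keto acid. This conversion is known only for sulforaphane in one beetle, so check by comparing extracts before and after cleanup.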